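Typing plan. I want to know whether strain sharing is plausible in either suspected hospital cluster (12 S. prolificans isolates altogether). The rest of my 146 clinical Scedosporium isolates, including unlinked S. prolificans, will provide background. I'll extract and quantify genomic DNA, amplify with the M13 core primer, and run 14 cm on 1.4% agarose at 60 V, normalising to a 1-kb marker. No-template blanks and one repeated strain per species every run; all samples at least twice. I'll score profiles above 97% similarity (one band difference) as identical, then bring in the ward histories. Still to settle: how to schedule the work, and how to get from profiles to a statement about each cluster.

Let's ask how we could get a false difference first. M13 profiles shift with template quality, amplification and electrophoresis, and our threshold allows only one band. If each cluster had its own run, batch effects could resemble strain relationships. The repeated strains and duplicates measure this directly: they need to stay within that one-band allowance.

Could we get a false match? If S. prolificans varied little with this primer, unrelated isolates would look identical. Our unlinked S. prolificans isolates test exactly that, provided we count each patient once. Matches would have to be fairly common among them to undermine a cluster match, and we needn't assume that they will be. The other species tell us nothing about this rate.

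So we can proceed, coding the 12 isolates and interspersing them with unlinked S. prolificans in as few runs as possible. We keep DNA input, reagent lots and cycler constant, repeat on another day in shuffled lanes, and confirm close calls side by side. We fix the assignments before opening the ward histories.

For each cluster, we then report which patients match and how often unlinked patients do. A reproducible match that is rare in the background, with overlap in place and time, makes strain sharing plausible, though it cannot separate transmission from a common source. Differences clearly beyond repeat variation argue against sharing among the sampled isolates. A common profile or borderline difference remains inconclusive, and those are the isolates we would sequence.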